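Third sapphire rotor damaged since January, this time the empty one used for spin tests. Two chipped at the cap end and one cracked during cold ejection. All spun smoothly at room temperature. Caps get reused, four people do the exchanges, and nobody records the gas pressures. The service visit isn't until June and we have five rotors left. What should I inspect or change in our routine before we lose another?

I'd suspect cap handling for the chips, and a hard landing or thermal shock for the crack.

1. Inspect all five rotors under a microscope with side lighting, retiring any with chips or hairlines.
2. Replace worn caps and pair each with one rotor. Check the fit cold, since polymer caps shrink more than sapphire.
3. Pull caps straight with the proper tool, without levering.
4. Check the catcher cushioning, transfer line and warm stator for damage or fragments, and confirm the gas is dry.
5. Stop spinning completely, eject with minimum gas, and let rotors warm before opening.
6. Have one or two people do exchanges, logging pressures, temperature and rotor.

Use zirconia for spin tests. If the stator is scored or cold spinning is unstable, stop and request earlier service.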